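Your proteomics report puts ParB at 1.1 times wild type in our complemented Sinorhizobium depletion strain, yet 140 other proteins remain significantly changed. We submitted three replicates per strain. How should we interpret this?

The result shows that average ParB abundance is restored, but it doesn't establish that function is. I wouldn't yet read the 140 proteins as either failed rescue or ParB targets. These are the explanations I'd consider, likeliest first:

- The strains differ in more than ParB. Inducer, antibiotics, vector burden and growth stage at harvest can easily shift this many proteins. Changes in transport, metabolism or ribosomal proteins would fit. The fix is a wild type carrying empty vector, grown with the same additives and harvested at the same density.

- Rescue is incomplete. A mean of 1.1 can hide cells with too much or too little ParB, and a tag can impair activity. If ParB was depleted before being restored, the cells may also need more generations to recover. Look for changes in DNA damage and CtrA-regulated proteins. An untagged single copy under native control is the best remedy.

- Strain construction changed something else. Check ParA and the neighbouring gene products for polarity. If changes cluster on one replicon, sequence the genome to look for a deletion or altered copy number, and rebuild if needed.

- The statistics overstate the difference. Check that the list uses a 5% false discovery rate, since testing 3,000 proteins at an unadjusted p below 0.05 could give about 150 hits by chance. Be wary of hits resting on single peptides or imputed values, and check for batch effects on a PCA plot.

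Start with that statistical check, then see how many hits exceed about 1.5-fold. If you have depleted samples, plot their fold changes against those of the complemented strain, both relative to wild type. Smaller shifts in the same direction suggest partial rescue, equal shifts suggest a shared background effect, and new shifts implicate the construct or inducer.

Before paying for more proteomics, compare growth, cell shape and DAPI staining. If those are normal, repeat with the matched control and four or five independent cultures per strain.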